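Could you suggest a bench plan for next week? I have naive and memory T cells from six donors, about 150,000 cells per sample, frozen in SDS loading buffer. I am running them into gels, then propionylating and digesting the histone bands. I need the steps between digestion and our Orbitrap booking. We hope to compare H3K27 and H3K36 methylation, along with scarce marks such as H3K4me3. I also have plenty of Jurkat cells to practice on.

Most people would reach for the in-solution labeling recipe, which is 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. On peptides from gel bands, it leaves enough N-termini unreacted to weaken the labeled peaks, and you could lose sight of H3K4me3. Please don't assume that a longer wait will make up the difference. Your key change is to use a 5% stock together with a 90-minute incubation.

Draw the peptides out with 50% acetonitrile and then neat acetonitrile. The customary formic acid interferes with labeling, so omit it. Reduce the pooled liquid to less than 3 µl, top up to 9 µl with water, and set the pH to 8.5 with 1 µl of 1 M triethylammonium bicarbonate.

Move to a fume hood, as PIC is toxic to breathe. Make the stock on the spot from 5 µl of PIC and 95 µl of acetonitrile. **Pipette 3 µl into your 10 µl of buffered peptides and keep them at 37 °C for 90 minutes.**

Afterward, add 8 µl of 1% trifluoroacetic acid, dilute to lower the acetonitrile content, and desalt. The products are more hydrophobic, so ask the operator to start with a 50-minute gradient from 10% to 45% B, where B is 80% acetonitrile with 0.1% formic acid.

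Rehearse all of this on Jurkat bands, because the conditions were worked out in just one laboratory and your gain may differ. Make N-terminal PIC (+119.0371 Da) variable in the search, or you will never see the failures. For several strong peptides, express the labeled area as a fraction of the labeled and unlabeled total. Use that only to compare preparations, since ionization differs and short unlabeled peptides can go undetected. Should labeling look poor, confirm the pH and the freshness of the PIC before adjusting dose and duration one at a time.

Finally, avoid splitting your donor samples. Even with good labeling, covering the H3K27/H3K36 peptide fully takes around 100,000 cells.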